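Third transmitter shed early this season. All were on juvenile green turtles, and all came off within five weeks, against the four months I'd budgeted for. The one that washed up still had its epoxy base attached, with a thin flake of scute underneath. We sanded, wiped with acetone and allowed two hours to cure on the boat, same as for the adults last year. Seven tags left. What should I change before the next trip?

That flake suggests the epoxy held and the scute's outer layer came away. Juvenile greens grow and shed quickly, which stresses a rigid base.

- Gently remove flaking keratin before sanding and degreasing, and skip turtles that are visibly shedding.
- Use a more flexible mount. A neoprene base with silicone along the scute seams allows growth, but check that your permit covers it.
- Keep the tag low and tapered, with minimal, low-heat epoxy, since rubbing under ledges can also prise it off.

Check the recovered tag for heavy scrapes, which would suggest rubbing, and for soft epoxy, which would mean a mixing or curing problem. Try the new mount on two or three tags first, choosing the largest juveniles. If those also fail early, plan around one to two months and stagger the remainder.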